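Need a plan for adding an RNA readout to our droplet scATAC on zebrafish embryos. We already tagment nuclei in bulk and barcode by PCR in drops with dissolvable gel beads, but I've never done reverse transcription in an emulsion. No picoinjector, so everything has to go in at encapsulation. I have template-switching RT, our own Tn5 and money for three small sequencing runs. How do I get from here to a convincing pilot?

Get the chemistry working in tubes first, because the main hurdle is making RT and PCR share a buffer. I'd tagment with 1 U/µl RNase inhibitor, stop with EDTA, wash, then encapsulate with RT, hot-start polymerase, template-switch oligo and an oligo-dT carrying a UMI and your bead primer's handle. Start with 42°C for 90 minutes, gap filling at 72°C for five minutes, then your usual PCR. Check that your polymerase is active for gap filling before denaturation, or you'll lose the ATAC. Give cDNA its own reverse handle so the libraries amplify separately.

Higher magnesium and longer RT help RNA but lower the ATAC fraction of reads in peaks (FRiP), probably because Tn5 and free adapters survive washing. Start at 4 mM MgCl₂ with 1 µM unamplifiable decoy duplex to soak up Tn5 and 0.5 µM 3′-blocked adapter-complementary oligo to stop adapter priming (all final). Check that the blocker doesn't inhibit barcoding.

In tubes, include dissolved beads, titrate magnesium from about 2 to 4 mM, and titrate RT downward, since it inhibits PCR. Run no-RT and ATAC-only controls, then check that the emulsion survives cycling. If no shared buffer works, do RT in bulk nuclei and barcode the cDNA in your existing drops.

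Spend run one on about 2,000 nuclei alongside ATAC alone, comparing FRiP at matched depth. Use run two for a zebrafish and mouse mixture, checking that both readouts agree on species, and run three for two independent preps at an atlas-covered stage such as 24 hours. Deyolk thoroughly. Leftover UMI primer can prime during PCR and inflate counts, so keep it low and judge by genes detected.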